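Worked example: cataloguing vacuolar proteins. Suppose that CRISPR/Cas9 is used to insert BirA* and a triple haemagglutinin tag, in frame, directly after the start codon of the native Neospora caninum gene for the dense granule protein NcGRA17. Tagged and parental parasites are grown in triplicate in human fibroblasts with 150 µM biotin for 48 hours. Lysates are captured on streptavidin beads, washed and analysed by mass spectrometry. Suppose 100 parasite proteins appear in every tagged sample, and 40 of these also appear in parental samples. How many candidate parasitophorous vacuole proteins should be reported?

Streptavidin capture reports biotinylation, wherever it occurred. The 40 proteins shared with parental parasites represent naturally biotinylated proteins and bead binders. Subtracting them leaves 60 that depend on the tag, but these indicate vacuolar residence only if the ligase reaches the vacuole.

The insertion site makes that unlikely. GRA17 enters the secretory pathway through an N-terminal signal peptide. Inserting BirA* and the tag directly after the start codon puts over 300 residues ahead of that signal, so it is unlikely to work normally, and the ligase will most likely remain in the parasite cytosol. Even if the displaced signal engaged the ER membrane, the already synthesised ligase would probably stay on the cytosolic side.

There it would label nearby parasite proteins for 48 hours, giving reproducible hits absent from parental samples. The observed result is therefore just what would be expected with no vacuolar labelling at all.

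None of the 60 should be reported as vacuolar candidates on this evidence, since they are probably mostly cytosolic. The line should be remade with BirA* at the C terminus or after the signal cleavage site. Vacuolar localisation should then be confirmed by haemagglutinin and streptavidin staining, and the capture repeated alongside a cytosolic BirA* control.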